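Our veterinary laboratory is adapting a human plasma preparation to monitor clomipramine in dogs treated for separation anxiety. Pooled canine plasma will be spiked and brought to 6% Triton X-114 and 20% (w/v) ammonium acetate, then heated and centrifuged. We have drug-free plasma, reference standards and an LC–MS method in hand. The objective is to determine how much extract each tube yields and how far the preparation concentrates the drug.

Pilot inspection. We will first record the number of layers and the position of the viscous phase. This salt level can suspend the surfactant between two aqueous layers, although that pattern cannot be taken for granted in canine plasma.

Isolation. Wherever three layers appear, the analyst will pour off the uppermost, insert a microsyringe to the base of the tube, and slowly aspirate the lowest. Pouring alone is unacceptable because the retained salt solution would be counted as yield, weaken the extract and enter the instrument. The isolated phase will be centrifuged again and cleared of any remaining aqueous liquid. Its volume will be recorded before ethanol is added.

Outcomes. Yield will be the volume of the isolated surfactant phase. Theoretical preconcentration will be the canine plasma volume divided by that yield, with the ethanol dilution reported alongside it. Both removed fractions will be tested for clomipramine.

Alternative condition. We will also evaluate 10% salt, and adopt it if it provides adequate recovery with only two layers.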